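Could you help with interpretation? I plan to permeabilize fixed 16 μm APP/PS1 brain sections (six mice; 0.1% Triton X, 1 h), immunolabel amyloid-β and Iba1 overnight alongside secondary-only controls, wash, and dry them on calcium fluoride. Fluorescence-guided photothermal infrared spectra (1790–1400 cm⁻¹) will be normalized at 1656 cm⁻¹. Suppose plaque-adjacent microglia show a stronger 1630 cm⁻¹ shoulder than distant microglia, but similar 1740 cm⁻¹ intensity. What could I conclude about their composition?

Let's imagine we report more β-sheet with unchanged lipid and turn out to be wrong. Which step would our controls miss? The secondary-only sections also go through Triton, so they cannot reveal extraction. The 1740 cm⁻¹ band mainly reports lipid esters, which aldehyde fixation barely anchors. An hour in 0.1% Triton, several times its critical micelle concentration, probably removes much of that lipid from a 16 μm section. Two originally different cell populations could then leave similar residues.

Could labelling also create the shoulder? Antibodies are rich in β-sheet and accumulate around plaques, but they are probably a small fraction of total protein. Amyloid is the likelier source, although it could lie above or below the cell as well as inside it.

We can conclude that the sampled plaque-adjacent regions contain more β-sheet relative to the 1656 cm⁻¹ band, consistent with aggregated amyloid-β in or beside microglia. We cannot conclude that their original lipid content was similar. For that comparison, we need adjacent sections labelled without detergent, or spectra collected before staining and registered to Iba1 afterwards. Measuring the same sites before and after Triton would show how much was lost.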